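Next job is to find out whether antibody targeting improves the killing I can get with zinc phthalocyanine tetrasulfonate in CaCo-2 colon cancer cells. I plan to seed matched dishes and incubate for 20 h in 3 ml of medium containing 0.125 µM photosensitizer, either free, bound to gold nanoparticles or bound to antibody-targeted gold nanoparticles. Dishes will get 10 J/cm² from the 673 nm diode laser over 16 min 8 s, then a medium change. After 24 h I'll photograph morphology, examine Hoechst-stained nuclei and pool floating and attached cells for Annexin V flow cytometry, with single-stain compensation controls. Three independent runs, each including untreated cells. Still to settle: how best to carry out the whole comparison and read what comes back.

Let's imagine we rank the formulations wrongly, although the untreated cells and compensation controls look fine. Could the laser be responsible? Delivering 10 J/cm² over 968 seconds means about 10 mW/cm². Cells and medium absorb weakly at 673 nm, and small, dispersed gold spheres absorb mainly near 520 nm. We would need sustained heating of several degrees, which is unlikely at this irradiance. Direct light injury is similarly unlikely and would be shared across the arms.

Working further back, we reach the dose, which those controls cannot check. If we calculated conjugate concentrations from the starting dye, losses during washing could make good targeting look ineffective. Nothing says that has happened, but measuring dye in each final stock, with gold background subtracted, settles it.

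We can then run the comparison as planned, adding light-only dishes and a dark counterpart for each formulation. We keep gold content similar between the particle arms, give every dish equal time outside the incubator, and save any cells removed at the medium change. Gentle harvesting and Annexin V-FITC with propidium iodide let us score death away from the dye's far-red fluorescence.

Our main readout is the double-negative viable fraction, compared within each run and supported by morphology and Hoechst staining. We expect little killing from light alone. Bound versus free dye measures the carrier's contribution, while targeted versus untargeted particles measures the antibody's. Consistently greater light-dependent killing in the targeted arm means the antibody improves the formulation; an irrelevant-antibody conjugate would show whether antigen recognition is the reason.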